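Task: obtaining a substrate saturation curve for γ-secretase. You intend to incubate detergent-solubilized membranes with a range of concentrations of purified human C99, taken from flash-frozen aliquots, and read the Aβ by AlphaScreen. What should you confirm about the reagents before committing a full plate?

Most people would run one reaction at saturating C99 beside a synthetic Aβ standard curve. Both can look excellent with an unsuitable stock. In at least one assay of this kind, frozen C99 is reported to stay highly active at saturation while giving scattered low-substrate signals that do not dilute proportionally, particularly after more than a week at −80°C. The curve then lags or steps, and the fitted Km may be wrong.

The default is to purify C99 and use it straight away. If you must use frozen material, test real reactions first.

1. Run your lowest C99 concentration, for example 0.1 µM, in triplicate with inhibitor blanks.
2. Read three twofold dilutions, keeping Aβ within the linear range.
3. Give each dilution standards containing the same amount of C99, because uncleaved substrate can compete for the N-terminal antibody.
4. Subtract the blanks and multiply by the dilution factors.

If replicates agree and the corrected values are constant within replicate error, use the stock provisionally and compare it once with fresh C99 before reporting Km. Otherwise, run the curve with a new preparation.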